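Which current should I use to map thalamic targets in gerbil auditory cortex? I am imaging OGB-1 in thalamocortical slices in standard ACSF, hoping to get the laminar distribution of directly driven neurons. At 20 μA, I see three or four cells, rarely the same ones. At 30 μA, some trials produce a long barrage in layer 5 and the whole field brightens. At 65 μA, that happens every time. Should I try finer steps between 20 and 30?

The telling detail is that the whole network ignites before you have any dependable responders. Those barrages are UP states, probably started by a few excitable deep cells, and they often require less current than short-latency spiking does. Finer steps would therefore still miss most direct targets. Counting during barrages would greatly overcount them, because calcium signals are too slow to distinguish direct from recurrent spikes. You need to keep the input strong while suppressing the network.

1. Center your image on the largest early field response in layer 4. Move the electrode to layer 5 and monitor sustained multiunit activity at 0.5–3 kHz.
2. In standard ACSF, find a current at which four pulses at 40 Hz give UP states on consecutive trials, and image that reference. Your 65 μA is a sensible start.
3. Switch to high-divalent ACSF, made with 4 mM CaCl₂ and 4.2 mM MgCl₂ and no phosphate or sulfate.
4. Check that the same current now gives an unchanged early field potential and no UP states. This is your evidence that the input survived. If bursts remain, lower the current and test both baths again.
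5. Average at least nine burst-free trials in the new bath. Accept cells with ΔF/F above three baseline standard deviations over about 130 ms.
6. Wash out and make sure that the reference response returns.
7. Patch several responders to look for latency under 10 ms and jitter under 1 ms, since a quiet network does not guarantee monosynaptic responses. Use cell-attached recordings to learn how many spikes imaging misses.
8. End with CNQX plus APV, and exclude cells that still fire as antidromic.

Expect a sparse map, especially in layers 2/3. High divalents also raise spike threshold and can conceal real targets. The threshold ordering rests on limited mouse data, so measure spike timing across currents in your gerbils.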